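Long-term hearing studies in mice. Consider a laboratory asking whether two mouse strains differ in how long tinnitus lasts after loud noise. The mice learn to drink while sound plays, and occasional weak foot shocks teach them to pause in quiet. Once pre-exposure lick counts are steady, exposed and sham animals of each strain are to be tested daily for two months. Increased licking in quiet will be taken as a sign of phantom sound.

Carry the mild, intermittent, capped training shocks through the entire follow-up, unchanged for every animal. Withdrawing them seems to protect the tinnitus signal, but it lets suppression fade until controls also exceed baseline. A strain that abandons the habit faster would then appear more affected. Sparse punishment can hold controls steady while leaving tinnitus-like licking detectable, although some recovery may be relearning. The evidence comes from male rats, so establish the lowest effective current in a mouse pilot, confirming that shams stay suppressed and that salicylate still raises silent licking.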